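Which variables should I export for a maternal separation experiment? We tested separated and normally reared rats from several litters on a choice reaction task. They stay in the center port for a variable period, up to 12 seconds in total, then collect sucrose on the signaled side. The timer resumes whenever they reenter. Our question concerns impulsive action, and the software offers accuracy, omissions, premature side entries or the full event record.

Export the full record and count the times each rat leaves the center before the signal, then quickly returns without visiting either side. Analyze these premature initiations as a main outcome alongside premature side entries. Expect roughly two to seven times as many. A rat that often starts responding but catches itself can look normal on side entries, so that column alone can underestimate an impairment.

Keep rearing group concealed while choosing duration cutoffs for sensor chatter and long absences. Compare with video if you can, since an overly strict minimum removes the behavior you want. Leave out correction trials and express both measures as events per trial, counting all repeats.

Plot them against scheduled hold, then analyze short and long holds separately, because differences often need a demanding wait to appear. Four seconds is a reasonable boundary to commit to beforehand. Fit rearing, hold category and their interaction, accounting for sex, litter and repeated observations. Check extreme animals, trials completed and response speed, then present both outcomes. Separating impulsivity from hyperactivity requires its own activity measurement.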